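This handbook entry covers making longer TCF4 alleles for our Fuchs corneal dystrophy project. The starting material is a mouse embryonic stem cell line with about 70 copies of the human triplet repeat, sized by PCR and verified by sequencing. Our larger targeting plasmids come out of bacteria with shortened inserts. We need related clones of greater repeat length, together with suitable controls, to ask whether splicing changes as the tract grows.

Repair of a double-strand break beside a TCF4 or FXN repeat lengthens the tract in a small minority of clones, whereas a nick may lengthen none. Use wild-type Cas9, even though a nickase looks gentler. The preference reverses at C9orf72, so do not carry it over to other motifs.

1. Design a guide that cuts unique sequence about 15 bp from the repeat. If possible, try one on each side in separate samples, because yields can differ.
2. Combine about 120 pmol of wild-type Cas9 protein with 230 pmol of guide RNA, let the complex form, and electroporate two million cells. Omit donor and selection, since the existing tract supplies the repeats.
3. Subclone an untreated culture too. It reveals spontaneous length changes.
4. Let the cells recover on feeders, transfer them to gelatin on day two, and pick on day ten.
5. Collect 200–300 colonies, because only a few percent are likely to expand. At frequency p, picking ln(0.05)/ln(1−p) gives a 95% chance of at least one, or about 100 colonies at 3%. Revise p after the first plate.
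6. Amplify across the tract beside parental DNA and look for larger products. An absent band is not evidence of expansion, as the cut may have removed a primer site.
7. Read candidates on a long-read sequencer, because band size cannot establish purity and may hide mosaicism.
8. Sequence both flanks and expect small indels at the cut. Retain cut siblings that did not expand, so that indel effects on splicing are not blamed on length. Recheck the guide target before repeating the procedure, since an indel can destroy it.

The supporting evidence is limited, and other labs have had mixed outcomes. Before a large campaign, check it in our line with a nuclease plate and a nickase plate side by side.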